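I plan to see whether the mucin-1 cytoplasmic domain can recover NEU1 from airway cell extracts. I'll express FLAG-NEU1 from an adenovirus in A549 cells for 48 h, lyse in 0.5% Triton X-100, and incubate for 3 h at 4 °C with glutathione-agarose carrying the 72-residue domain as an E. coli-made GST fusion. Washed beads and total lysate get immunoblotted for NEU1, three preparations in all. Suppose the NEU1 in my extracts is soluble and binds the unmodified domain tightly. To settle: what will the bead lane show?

The outcome depends on whether the beads present enough accessible bait and whether the complex survives washing. The mucin-1 cytoplasmic domain is short and largely disordered, so it should remain accessible when fused to GST. E. coli will not supply its mammalian phosphorylation, but NEU1 is stipulated to bind the unmodified form. Likewise, NEU1 is stipulated to be soluble in the extract, so loss into the pellet is not at issue, and detergent lysis removes the membranes that might separate the partners in a cell.

As a rough estimate, 10 µg of the approximately 34 kDa fusion is 300 pmol, or 0.6 µM in 0.5 mL. That should comfortably exceed both the amount of NEU1 and the competing endogenous mucin-1, and it lies well above the dissociation constant of a tight interaction. Three hours is ample for capture, 0.5% Triton X-100 leaves GST bound to glutathione, and a tight complex should largely survive brief cold washes.

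One reasonable concern is that NEU1 could stick to the agarose or to GST, which makes up about three quarters of the fusion. Size alone does not make a protein sticky, however, and soluble, folded GST usually gives little background after detergent washes. To mimic the result, that background would have to approach the recovery achieved by an excess of tightly binding bait, which is unlikely. It would also add to the band rather than remove it. A parallel lane with equimolar GST alone is the way to demonstrate that recovery depends on the mucin-1 sequence.

The bead lane should therefore show a clear NEU1 band at roughly 45 to 50 kDa, aligned with the band in total lysate, in all three preparations. Its intensity relative to the lysate will depend on the fractions loaded, and a GST-only lane should be blank or faint.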